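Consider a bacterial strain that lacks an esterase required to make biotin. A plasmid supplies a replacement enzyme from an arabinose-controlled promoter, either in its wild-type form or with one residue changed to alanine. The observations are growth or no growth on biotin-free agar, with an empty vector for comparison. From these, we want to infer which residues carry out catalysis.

Growth requires roughly E × a ≥ D, where E is enzyme abundance, a is activity per molecule, and D is demand. For biotin, D is tiny. Induction raises E by tens of times, so even a nucleophile mutant may pass. Discrimination is therefore best at the smallest E that supports good wild-type growth. Score on glycerol without arabinose, provided the wild type grows and the empty vector fails, adding minimal inducer only if the wild type needs it. Growth only upon induction is consistent with losing the nucleophile. Instability lowers E, so confirm with purified protein.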